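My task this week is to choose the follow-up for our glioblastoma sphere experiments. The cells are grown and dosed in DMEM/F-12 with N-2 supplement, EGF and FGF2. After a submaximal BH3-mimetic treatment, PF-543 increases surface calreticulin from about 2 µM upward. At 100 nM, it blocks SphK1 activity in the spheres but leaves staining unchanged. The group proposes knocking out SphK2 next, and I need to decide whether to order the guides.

I'll order the SphK2 guides and keep the culture conditions as they are. The effective dose fits the range where PF-543 engages SphK2, about 1.25–2.5 µM, and we already know that inhibiting SphK1 alone leaves the readout flat.

I would hesitate if the spheres had been dosed in ordinary FBS. Sphingosine-1-phosphate from serum might then be covering for the blocked SphK1, and I would want a titration in delipidated serum first. But our N-2 medium is serum-free, and none of its ingredients supplies that lipid. There is no outside supply to remove.

What remains is to distinguish SphK2 from an off-target action. I'll compare knockout and nontargeting control cells, with and without mimetics, at zero, 100 nM and 2 µM PF-543. If the knockout alone reproduces the enhancement, SphK2 loss is probably enough. If it also needs 100 nM drug, both isoforms probably contribute. If the knockout still needs 2 µM, I'll suspect another target. I won't use micromolar ABC294640 as a shortcut, because it also hits SphK1.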